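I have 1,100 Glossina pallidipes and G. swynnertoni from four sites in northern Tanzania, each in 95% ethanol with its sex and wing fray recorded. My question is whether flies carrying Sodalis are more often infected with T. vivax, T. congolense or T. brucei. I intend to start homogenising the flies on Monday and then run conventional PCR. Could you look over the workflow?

Make one change before Monday: extract only the head with its proboscis. Tsetse feed about every three days, and ingested trypanosome DNA reportedly persists for up to eight days in the abdomen, against 24 hours in the head. Whole-fly homogenates would therefore count old meals as infections.

You will still detect all four organisms. The head contains foregut and salivary ducts, and even T. brucei appears there far more often than gland dissections imply.

1. Decapitate each fly with a fresh blade and save the body.
2. Freeze the head in liquid nitrogen, crush it, column-purify the DNA and elute in about 60 µL.
3. Amplify trypanosome ITS1 and the Sodalis chromosomal haemolysin gene.
4. Verify negatives with a tsetse PCR, sequence representative positives, and check apparent Sodalis absence by qPCR.
5. Fit one logistic regression per trypanosome species on Sodalis, sex, age and a combined site-and-fly-species factor.

Head positivity misses midgut-only infections and does not prove transmissibility. Evidence for the clearance times is thin, so test some matching abdomens, where extra positives may be residue or immature infections.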